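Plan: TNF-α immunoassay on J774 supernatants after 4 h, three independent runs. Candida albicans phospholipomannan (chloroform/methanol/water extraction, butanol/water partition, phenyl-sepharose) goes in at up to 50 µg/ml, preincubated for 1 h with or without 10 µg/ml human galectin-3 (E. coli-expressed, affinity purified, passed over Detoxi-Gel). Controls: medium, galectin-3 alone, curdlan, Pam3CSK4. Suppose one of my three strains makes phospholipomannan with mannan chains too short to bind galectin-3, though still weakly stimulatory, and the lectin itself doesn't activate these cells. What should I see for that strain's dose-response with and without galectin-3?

The two dose-response curves should overlap within run-to-run scatter. Both should show a shallow rise in TNF-α above medium, clearest towards 50 µg/ml and probably well below curdlan and Pam3CSK4. Galectin-3 alone should sit at baseline.

For galectin-3 to change how this glycolipid is presented to the macrophages, it needs to bind the β-1,2-linked mannose chains. If these are too short, the preincubation forms no complex, and the cells see the same weak stimulus in both arms. The lectin has no activity of its own to add.

Could endotoxin from the E. coli-made protein lift one curve? There would have to be enough left after Detoxi-Gel to stimulate J774 cells, in which case the lectin alone would induce TNF-α, and here it does not. Any trace in the phospholipomannan goes equally into both arms, so it is unlikely to separate them either.

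For this strain, expect a ratio of about 1 between TNF-α with and without galectin-3 at each dose, with no shift in threshold or in the highest response.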